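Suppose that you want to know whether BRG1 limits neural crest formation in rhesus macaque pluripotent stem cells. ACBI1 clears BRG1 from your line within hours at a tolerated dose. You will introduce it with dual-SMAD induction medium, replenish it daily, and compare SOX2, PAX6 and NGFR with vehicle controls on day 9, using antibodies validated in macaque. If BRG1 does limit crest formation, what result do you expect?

One might doubt that the reagents work in a monkey, but both degradation and antibody recognition are given.

More important is that the cells are told to differentiate no later than they begin losing the protein. Wherever a brief early period shapes the outcome, removal within hours may still come too late. Enough protein may remain to act, or the structures it maintained may take longer to decay.

In human embryonic stem cells, ACBI1 begun a day before induction yields crest and raises dorsal markers, whereas a start at induction or later does not. Residual BRG1 or delayed chromatin change is probably responsible. The macaque cultures may therefore show control levels of NGFR even if the hypothesis is true, leading to its mistaken rejection. This is only a suspicion, since timings from one human line need not carry over.

To settle it, establish depletion before the cue instead of relying on the degrader's speed. Begin an arm 24 hours early in pluripotency medium, verify loss of BRG1 and persistence of OCT4 and NANOG at induction, and treat to day 9. Compare it with starts on days 0, 1, 2 and 3. Separately, hold the start at day −1 and wash out on each of those days, checking BRG1 recovery. Score NGFR-positive cells lacking both SOX2 and PAX6. If they increase only in pretreated cultures, the original schedule gives a false negative, and the earliest washout matching continuous treatment shows how long dosing must last.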